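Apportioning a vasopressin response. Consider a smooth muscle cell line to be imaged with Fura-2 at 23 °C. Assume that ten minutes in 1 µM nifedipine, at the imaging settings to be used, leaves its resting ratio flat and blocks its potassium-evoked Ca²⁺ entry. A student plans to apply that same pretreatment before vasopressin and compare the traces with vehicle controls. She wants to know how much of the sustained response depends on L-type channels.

Ordinary preincubation is appropriate here. It becomes misleading when the blocker shifts the signal before the agonist arrives, as 1 µM nifedipine does in WI-38 lung fibroblasts imaged with Fura-2 at 23 °C. In the student's cells the drug leaves the ratio steady and blocks depolarisation-evoked entry at the very dose, duration and illumination she will use. She needs no replacement blocker, and can proceed as follows.

1. Load sister coverslips with Fura-2 under identical conditions, wash them, and allow the same time for de-esterification.

2. Prepare fresh 1 µM nifedipine and protect it from light. Prepare a control solution containing the same concentration of solvent.

3. Preincubate each coverslip for ten minutes in drug or vehicle. Alternate the treatments through the session, so that time since loading affects both equally.

4. Record a baseline, then apply vasopressin with the drug or vehicle still present. Keep the stated exposure time and imaging settings, since the justification for this design rests on them.

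5. Subtract background at each wavelength and calculate the 340/380 ratio. For each cell, take the mean rise above baseline during a plateau window chosen in advance. The initial peak is less informative, as it usually includes release from intracellular stores.

6. Average the cells within each coverslip, and repeat with independent cultures.

7. Calculate the nifedipine-sensitive fraction as 1 − (mean rise with nifedipine ÷ mean rise with vehicle), with its uncertainty across cultures.

The result describes a fraction of the ratio signal, which is not strictly proportional to Ca²⁺ influx. She should report it in those terms, and read a reproducible reduction as evidence that L-type channels contribute to the sustained vasopressin response.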